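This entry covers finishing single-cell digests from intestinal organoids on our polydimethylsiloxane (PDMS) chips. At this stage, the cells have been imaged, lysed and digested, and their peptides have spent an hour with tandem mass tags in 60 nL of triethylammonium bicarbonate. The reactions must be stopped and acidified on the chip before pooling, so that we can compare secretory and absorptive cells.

1. Add 20 nL of 200 mM Tris, pH 8, to consume unused tag. Do not use the usual hydroxylamine, which can bubble and darken PDMS channels once formic acid follows.
2. Shake for one hour, because these chambers mix slowly.
3. Add 80 nL of 10% formic acid. After Tris, the resulting 5% acid is tolerated even with bicarbonate present.
4. Confirm that the chambers remain clear, as bubbles can obstruct recovery. Experience is limited to one platform, so rehearse these steps without cells on any new chip design.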